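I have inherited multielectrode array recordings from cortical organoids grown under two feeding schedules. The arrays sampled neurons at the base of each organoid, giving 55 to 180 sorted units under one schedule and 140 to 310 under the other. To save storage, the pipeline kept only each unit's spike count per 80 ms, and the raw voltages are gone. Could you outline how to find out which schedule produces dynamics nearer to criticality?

Although you used electrodes, your archive has the same structure as calcium imaging, with a fixed sample of neurons summed into long bins. Expect multistep regression to be liable to underestimate the branching parameter m, most seriously with fewer than about 100 units. Bins of a few milliseconds might have kept this small, but you cannot recover them. Fitting all units would put the lower-yield schedule at a disadvantage.

1. For stationary recordings, pool the units into A(t), regress A(t+k) on A(t), and fit the slopes to b·m^k across a common span of several autocorrelation times.

2. Repeat on many random selections of units at increasing sizes, and graph m against size for each organoid.

3. With schedules masked, fix one size beyond the steep rise. The suggested minimum of 125 is model-based and may not suit organoids. Record which preparations cannot reach it, and omit them instead of making everyone's sample tiny.

4. Compare the means of repeated selections at that size, as likely lower bounds.

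5. Since equalising is an unproven precaution, confirm the ranking at larger and smaller sizes.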